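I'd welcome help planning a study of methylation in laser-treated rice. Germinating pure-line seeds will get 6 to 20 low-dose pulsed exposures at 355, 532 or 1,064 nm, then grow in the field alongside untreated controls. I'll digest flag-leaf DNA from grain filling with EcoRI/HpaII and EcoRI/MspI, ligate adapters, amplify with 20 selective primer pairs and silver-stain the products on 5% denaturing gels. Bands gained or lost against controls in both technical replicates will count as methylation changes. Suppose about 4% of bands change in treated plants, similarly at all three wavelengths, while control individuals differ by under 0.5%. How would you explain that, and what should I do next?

HpaII and MspI both cut CCGG but respond differently to methylation. Full methylation of the inner cytosine blocks only HpaII, while outer-cytosine methylation blocks MspI. A band therefore appears or disappears when a site's methylation changes, or when its sequence does.

Could laser-induced mutations account for your result? Each band depends on roughly 15 bases of restriction sites and selective nucleotides. Altering 4% of bands would take a few mutations per thousand bases, or roughly a million across the rice genome. That is orders of magnitude beyond even heavy chemical mutagenesis. DNA also barely absorbs at 355 nm and is essentially transparent at the longer wavelengths, so mutation can be set aside.

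The best explanation is that treatment altered methylation, giving at least eight times the variation among controls, and that the effect is still present at grain filling. Similar results at all three wavelengths suggest a general stress response more than the action of a particular photoreceptor, although they don't identify the trigger.

Next, use the paired HpaII and MspI lanes to classify changes as methylation gains or losses, and see which recur among plants or increase with exposure number. Excise and sequence the recurring bands, map the affected cytosines by bisulfite sequencing, and measure expression of nearby genes. Then self the treated and control plants and score their untreated progeny to learn whether the new patterns are inherited.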